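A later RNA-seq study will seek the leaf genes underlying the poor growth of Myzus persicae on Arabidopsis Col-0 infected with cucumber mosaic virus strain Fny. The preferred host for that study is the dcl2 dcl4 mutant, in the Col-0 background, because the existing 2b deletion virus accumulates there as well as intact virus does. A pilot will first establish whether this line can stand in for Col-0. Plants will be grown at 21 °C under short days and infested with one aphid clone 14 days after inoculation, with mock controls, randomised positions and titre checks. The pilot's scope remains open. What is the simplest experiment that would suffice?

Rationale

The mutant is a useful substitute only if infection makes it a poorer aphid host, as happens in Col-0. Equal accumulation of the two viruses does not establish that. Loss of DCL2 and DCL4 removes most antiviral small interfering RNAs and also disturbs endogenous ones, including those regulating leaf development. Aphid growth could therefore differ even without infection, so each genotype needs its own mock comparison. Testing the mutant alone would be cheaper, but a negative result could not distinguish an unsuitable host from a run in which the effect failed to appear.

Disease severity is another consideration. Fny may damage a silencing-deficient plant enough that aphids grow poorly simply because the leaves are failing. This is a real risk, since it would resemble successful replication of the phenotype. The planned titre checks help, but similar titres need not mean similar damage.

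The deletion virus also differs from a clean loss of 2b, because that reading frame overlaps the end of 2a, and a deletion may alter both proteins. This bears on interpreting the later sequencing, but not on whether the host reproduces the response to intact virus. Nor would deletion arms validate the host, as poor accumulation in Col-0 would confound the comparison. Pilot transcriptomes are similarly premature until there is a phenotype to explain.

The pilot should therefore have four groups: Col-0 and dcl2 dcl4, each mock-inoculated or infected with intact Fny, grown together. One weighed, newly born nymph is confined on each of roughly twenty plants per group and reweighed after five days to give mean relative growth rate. Would matching growth penalties show that the same leaf genes are responsible? An aphid can stay small because it eats less or because what it eats harms it. A mutation that disturbs both host and viral small RNAs could change which occurs, even in leaves that look sound, and weighing would miss the switch.

Each group therefore also needs electrical penetration graphs from separate adults to measure phloem ingestion, and the weighed nymphs should be moved to healthy Col-0 and reweighed. Against matching mocks, less ingestion followed by recovery indicates deterrence, whereas undiminished ingestion without recovery indicates toxicity. Other patterns leave the cause unresolved. The line is accepted only if its leaves remain viable and infection slows growth by the same route as in Col-0.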